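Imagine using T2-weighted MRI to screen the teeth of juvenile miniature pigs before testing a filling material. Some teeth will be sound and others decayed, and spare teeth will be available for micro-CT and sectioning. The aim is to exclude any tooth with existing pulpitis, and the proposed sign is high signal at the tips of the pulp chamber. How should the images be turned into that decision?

T2 brightness reflects tissue water, which need not mean inflammation. Healthy horns in young rats are nearly always bright, so pigs need their own baseline.

Score same-age sound and decayed teeth blind. Stain a few sound ones for CD43 and CD68, with deep caries as the positive control. Bright, uninflamed horns make horn-only signal nondiagnostic, while any other outcome calls for validating brightness histologically.

What remains informative in rats is wider brightness under deep lesions or darkening around exposures, though accuracy is unproven. Stage by micro-CT, look for those patterns, and leave early pulpitis to histology.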